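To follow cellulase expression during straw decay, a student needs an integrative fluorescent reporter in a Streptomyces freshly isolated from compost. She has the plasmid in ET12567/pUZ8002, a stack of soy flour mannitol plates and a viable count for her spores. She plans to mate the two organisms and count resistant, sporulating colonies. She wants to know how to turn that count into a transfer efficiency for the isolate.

Start with R viable recipients. A fraction f become exconjugants, and a fraction d of those are recognized, so the expected count is N = R × f × d. Thus N/R estimates f only when d approaches one.

Crucially, f belongs to the isolate, agar and donor together. It can be effectively zero on soy flour mannitol (SFM), despite healthy growth, yet useful on casein starch agar. Multiplying R cannot rescue a zero, so media must be compared first. Next, a nonmethylating donor protects f only where methylated DNA is restricted. Elsewhere, S17-1 may increase it by an order of magnitude. Finally, d falls when late or bald colonies are ignored. The procedure follows from these terms.

1. To supply R, harvest the best seven-day sporulation among SFM, ISP4 and casein starch agar at 30, 35 and 40 °C, and titer it. Casein starch agar is, per liter, 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7.

2. To explore f, cross both donors with SFM, casein starch and any better sporulating medium, all containing 10 mM MgCl₂.

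3. Activate spores at 50 °C for ten minutes, followed by two hours in 37 °C broth. Combine doses of 10⁷ and 10⁸ separately with 10⁷–10⁸ washed donors.

4. Allow 14–20 hours at 30 °C, then overlay nalidixic acid and the selective antibiotic at levels tested on the isolate.

5. To raise d, wait ten days or more and restreak shiny colonies on selective agar without added magnesium or calcium, which can suppress sporulation reversibly.

6. To validate N, require blank plasmid-free controls on every medium, both junction amplicons and loss of the empty attachment site. Judge fluorescence against the parent.

7. Report N and N/R for each condition. If all are low, try unheated, homogenized young mycelium with 60 mM CaCl₂.

Support for these rankings is limited, and the agar effect is unexplained, so her own comparison must choose the winner.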